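Fewer DNA nanostructures inside cells after an endocytosis inhibitor might seem a clean measure of blocked entry. Yet these inhibitors can also reduce attachment to the surface, for unknown reasons, so the entry pathway gets too much credit.

Likewise, ivermectin silences engineered neurons in mice, but high doses increase waking on their own, making those neurons look sleep-promoting. The shared problem is one of bookkeeping: a treatment's second action is charged to its first.

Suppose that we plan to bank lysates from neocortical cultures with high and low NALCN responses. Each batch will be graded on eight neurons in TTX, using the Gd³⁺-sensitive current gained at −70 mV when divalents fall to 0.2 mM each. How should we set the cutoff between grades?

Any cutoff inherits whatever else the blocker does. Gd³⁺ is the treatment here, NALCN its intended target, and the second action is probably block of an outward current recruited by low divalents. Whereas lost attachment exaggerates an effect, this conceals one, so a batch rich in both currents could be graded low. The remedy also differs, because this interference appears to fade at negative voltages. Before choosing a cutoff:

1. Record steps from −100 to −50 mV in normal and low divalents, with and without 10 µM Gd³⁺.
2. Calculate the Gd³⁺-sensitive gain, and leave batches ungraded unless gain divided by voltage plateaus at the negative end.
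3. Rank batches by the −100 mV value, multiplied by 0.7 for the driving force at rest.
4. Keep grades provisional, and never read a score as a ceiling. Scaling presumes ohmic NALCN, and will fall short if hyperpolarization reduces conductance, as it can in cell lines.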